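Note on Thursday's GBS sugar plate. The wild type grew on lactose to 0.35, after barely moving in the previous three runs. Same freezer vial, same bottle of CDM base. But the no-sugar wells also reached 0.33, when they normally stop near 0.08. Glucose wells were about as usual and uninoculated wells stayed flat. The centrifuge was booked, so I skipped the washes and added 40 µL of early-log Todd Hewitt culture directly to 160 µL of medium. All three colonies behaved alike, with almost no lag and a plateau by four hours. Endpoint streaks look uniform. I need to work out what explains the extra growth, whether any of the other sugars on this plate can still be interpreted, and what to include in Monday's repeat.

The extra growth is almost certainly Todd Hewitt carryover. My wells were 20% barely spent broth, which explains the short lag, early plateau and matching colonies. Lactose exceeded the no-sugar control by only 0.02, so I have no evidence of lactose use.

Sugars that finished well above 0.33 in all three colonies are provisional positives. Anything near that background is inconclusive, since carried-over glucose could repress other pathways and the background could hide weak growth. I won't use the rates or yields, because subtraction can't correct for the added nutrients.

On Monday I'll wash twice in sugar-free CDM, resuspend to OD600 0.1 and add 40 µL to 160 µL, starting at 0.02. I'll run three colonies on the full panel for 24 hours, with glucose, no-sugar and uninoculated controls. To confirm the cause, I'll include unwashed cells and washed cells plus 20% fresh Todd Hewitt, each with and without lactose. Both should show the extra growth, while washed cells alone stop near 0.08. If those also grow, I'll remake the base and check the wash medium.

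I'll book the centrifuge now. Failing that, two minutes at 8,000 × g in a microfuge will do for each wash.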